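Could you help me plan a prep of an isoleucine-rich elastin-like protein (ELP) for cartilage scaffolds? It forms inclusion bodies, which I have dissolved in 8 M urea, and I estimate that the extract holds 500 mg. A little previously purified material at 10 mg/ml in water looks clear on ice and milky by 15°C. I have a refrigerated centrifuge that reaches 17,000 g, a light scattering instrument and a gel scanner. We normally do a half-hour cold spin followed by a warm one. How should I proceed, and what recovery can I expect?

Pay most attention to the length of the cold spin. An ELP that is beginning to aggregate at 4°C can stay mostly in the supernatant, but half an hour may cost about twice as much product as a brief spin.

1. Get the protein out of the urea. Keeping it for solubility is tempting, but 4 M can put the transition beyond practical warming temperatures. Precipitate with the lowest effective ammonium sulfate concentration, trying 0.4 M, and drain the pellet well.
2. Resuspend in about 7.5 ml of cold water per gram of pellet.
3. Run dynamic light scattering at this concentration in 2°C steps from 0°C to find where aggregation starts and ends. Read sizes only as trends. Looking clear on ice does not rule out early aggregates. If aggregation is already complete at 4°C, a shorter spin is unlikely to help.
4. Spin aliquots at 4°C and 17,000 g for 2, 5, 10, 20 and 30 minutes. Take each sample's temperature afterward, since warming may add to the loss.
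5. Measure the ELP in each pellet and supernatant by gel densitometry, correcting for dilution and volume. Calculate loss = pellet ELP ÷ (pellet ELP + supernatant ELP).
6. Spin the batch for the shortest time that clears contaminants, using 2 minutes if that lane is clean enough. The supernatant should hold input × (1 − loss).
7. Warm the supernatant past the end of the transition, for example for 30 minutes at room temperature, then spin for 20 minutes at 25°C.
8. Redissolve that pellet in cold water. Check purity on a gel and nucleic acid carryover by A260/A280.

If all 500 mg reaches the cold step, plan on keeping roughly 400 mg after a brief spin or 325 mg after half an hour. These planning figures have a narrow basis and will vary with protein and rotor, so replace them with your values from step 5.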